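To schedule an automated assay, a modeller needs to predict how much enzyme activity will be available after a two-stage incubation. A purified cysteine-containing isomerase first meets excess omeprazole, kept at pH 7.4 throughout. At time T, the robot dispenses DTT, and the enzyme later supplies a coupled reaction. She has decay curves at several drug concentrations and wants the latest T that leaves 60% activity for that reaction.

Excess drug at concentration C gives dA/dt = −k₂CA, so A(T) = A₀exp(−k₂CT). Obtain k₂ by plotting fitted decay constants against C.

DTT quenches free drug and revives a fraction f of modified enzyme, giving A_final = A(T) + f[A₀ − A(T)].

Disulfide chemistry suggests f = 1. Without acid activation, however, omeprazole can form DTT-resistant adducts, probably benzimidazole C2 thioethers, so neither activity nor thiols return. Then f = 0, and T must not exceed ln(1/0.6)/(k₂C).

Evidence across proteins is thin, so measure activity and thiols before and after 5 mM DTT before crediting any recovery.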